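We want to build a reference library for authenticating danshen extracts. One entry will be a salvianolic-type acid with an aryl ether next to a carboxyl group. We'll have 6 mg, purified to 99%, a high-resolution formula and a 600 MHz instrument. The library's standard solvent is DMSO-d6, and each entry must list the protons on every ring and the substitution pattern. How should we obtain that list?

**Best answer:** Most people would worry about impurity peaks getting into a reference entry, but at 99% purity these should be far too small to pass for whole protons.

Think instead about turning a list of signals into an inventory of atoms. The two agree only when every atom produces a recognisable peak. If a signal is spread widely enough, it becomes indistinguishable from baseline, and the inventory comes up short with nothing looking wrong.

Acids of your type can do this in DMSO-d6, particularly at the oxymethine and the aromatic position next to the ether. Exchange between hydrogen-bonded states or conformations may be responsible, although that is untested. Your entry could describe a ring with three protons as having two, and everyone using the library would inherit the extra substituent.

Regard the plain DMSO-d6 count as a floor. Integrate against a sharp one-proton signal, then calculate missing H as formula H minus observed C–H minus exchangeable H. Check the couplings as well: a doublet of doublets near 8 and 2 Hz needs a meta partner.

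Next, add a few microlitres of D2O to that tube and count again. The OH and COOH signals will go, but watch for arrivals, including broad singlets. If carbons or correlations remain missing, run HSQC and HMBC near 328 K. Enter the substitution pattern only after the formula balances, and state the conditions under which each signal is visible.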